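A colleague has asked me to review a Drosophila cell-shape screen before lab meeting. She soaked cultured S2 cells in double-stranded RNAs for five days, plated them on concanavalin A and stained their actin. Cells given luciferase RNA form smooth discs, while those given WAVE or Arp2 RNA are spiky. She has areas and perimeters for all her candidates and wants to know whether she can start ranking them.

A hasty review would reject her WAVE and Arp2 controls by borrowing a rule from another blood cell type. That rule concerns wasp-induced lamellocytes, which keep their shape after either knockdown. Screens in those cells need frl, Rac2 or Cdc42 controls, with Tep4-Gal4 supplying early, strong hairpin expression.

Her data arise differently. S2 cells take up RNA from the medium, so no driver is involved. Over several days the targeted protein declines. On concanavalin A, these cells normally push out a circular lamellipodium, built when WAVE activates Arp2/3. Removing either leaves a spiky edge. Her controls therefore test delivery, depletion and spreading together, and they have behaved as they should.

She can go ahead. Since spikes add much perimeter and little area, she should compute 4π × area / perimeter², take the median for each well, and subtract the luciferase value from the same plate. She can rank candidates by that difference across replicates, inspect area alongside it, and confirm leading hits with a second, nonoverlapping RNA.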